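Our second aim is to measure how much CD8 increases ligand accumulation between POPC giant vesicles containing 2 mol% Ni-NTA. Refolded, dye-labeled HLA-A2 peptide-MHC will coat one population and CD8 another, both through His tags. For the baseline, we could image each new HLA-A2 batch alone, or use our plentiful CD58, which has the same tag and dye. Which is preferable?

Take the first. The alternative lets one protein vouch for another because their attachments match. Yet crowding on opposed membranes probably amplifies whatever slight self-affinity a particular preparation has, and a substitute cannot report that. CD58 would give a flat baseline, so any accumulation between HLA-A2 vesicles would inflate the apparent effect of CD8.

Class I peptide-MHC made like yours can bind vesicles together and become enriched without a partner, whereas CD58 does not. Image every batch alone at the intended loading, keeping CD58 as the negative control. Express background-subtracted contact brightness relative to the summed free membranes, so that overlap equals 1, and compare at least three preparations. In the mixtures, give the CD8 vesicles a separate label, and score their contacts with HLA-A2 apart from those between two HLA-A2 vesicles.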